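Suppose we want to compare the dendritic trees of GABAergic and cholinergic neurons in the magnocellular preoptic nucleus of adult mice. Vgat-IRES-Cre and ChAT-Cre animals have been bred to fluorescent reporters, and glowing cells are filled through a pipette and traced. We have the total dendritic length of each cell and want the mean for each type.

Cre switches an inherited reporter on irreversibly. The glowing population therefore comprises T cells of the intended adult type and W others that expressed Cre at some time. Its purity is p = T/(T + W), and unbiased sampling gives:

Observed mean = p × intended mean + (1 − p) × other cells' mean.

Tracing more cells leaves p unchanged, so we must reduce W. A reporter delivered in adulthood omits cells whose Cre expression has ended.

For Vgat crosses, W can include most local cholinergic neurons, pulling the two means together. Hence, inject adults with about 30 nl of Cre-dependent fluorophore AAV and fill cells four weeks later. Verify them by Vgat in situ hybridization, with injected Cre-negative littermates as leak controls.

For basal forebrain ChAT crosses, W is usually already near zero, so cross and virus perform similarly. Because W varies between labs and mice, measure p with either approach: stain for ChAT, divide double-positive cells by reporter-positive cells, and aim for at least 0.95.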